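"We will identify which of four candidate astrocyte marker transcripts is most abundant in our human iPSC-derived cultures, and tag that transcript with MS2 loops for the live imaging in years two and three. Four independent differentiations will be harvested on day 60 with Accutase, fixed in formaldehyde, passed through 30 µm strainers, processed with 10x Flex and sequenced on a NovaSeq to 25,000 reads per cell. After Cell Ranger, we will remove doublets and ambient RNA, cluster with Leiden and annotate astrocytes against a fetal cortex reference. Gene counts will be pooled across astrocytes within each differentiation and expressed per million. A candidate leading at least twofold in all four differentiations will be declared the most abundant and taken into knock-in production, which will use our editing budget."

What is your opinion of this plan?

The decision rests on comparing different transcripts with one another, so I am asking whether each step treats all four equally. Formaldehyde should preserve the RNA present at fixation, and 25,000 reads per cell should be ample for pooled counts of abundant markers. Doublet removal, ambient correction and reference annotation could shift the totals, but they seem unlikely to create a consistent twofold lead.

Harvesting worries me more. Accutase releases the cells, but detachment and pipetting also tear off astrocyte processes, and those fragments are largely lost during washing and cell calling. Some astrocyte messages, including GFAP, can be transported into processes, while others stay near the nucleus. Because fixation follows dissociation, the counts will mostly describe cell bodies. A transcript that is most plentiful in the intact cell could therefore lose, and its distal molecules may be exactly those the live imaging would follow. The strainer could add to this by removing large or entangled cells.

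The detection chemistry introduces a separate bias. Flex counts ligated probe pairs, so each gene's signal depends on how many pairs target it, how well they hybridise and ligate, and how accessible their sites remain after crosslinking. Those factors largely cancel when one gene is compared across samples, but they do not cancel between genes and could plausibly exceed twofold. Expressing counts per million leaves them intact. Both biases would recur in all four differentiations, so a consistent winner could still be the wrong one.

I am confident that this ranking alone is too risky to justify the editing budget, although it might happen to be right. I would make one change: base the choice on single-molecule FISH for all four candidates in day 60 cultures fixed while still attached. Count individual molecules across whole astrocytes, including processes, with detection efficiency checked for each probe set, and apply the twofold rule to those counts.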